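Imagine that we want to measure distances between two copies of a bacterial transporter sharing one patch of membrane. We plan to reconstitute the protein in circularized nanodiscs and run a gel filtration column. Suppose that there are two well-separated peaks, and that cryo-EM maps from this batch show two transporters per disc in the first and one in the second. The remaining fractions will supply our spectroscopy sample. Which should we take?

We take the first peak, just as you would expect. Let us be clear about what entitles us to do so.

Trouble arises when position on a chromatogram is the only evidence for how many proteins a disc holds. A column sorts by hydrodynamic size, which need not rise with the number of embedded proteins. Put human VDAC1 into circularized cMSP1D1 with DMPC and DMPG, and the discs with two barrels leave Superdex 200 behind those with one. They even run at about the same volume as mostly single-barrel discs built with the smaller cMSP1D1ΔH5. Someone judging by the trace alone would mislabel them.

Now look at what we have in our example. There is a map for each peak, from the very batch we will use, and the transporters can be counted in it. Our assignment rests on that count. Whatever determines how these particles travel through the column, the first peak contains the pairs. The behavior of VDAC1 gives us no reason to swap the labels, and estimating the same number less directly on a gel would add nothing to the decision.

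So the work is routine. First, match the tubes to the trace, and find the fractions that supplied the two-copy map. Second, combine the central fractions of that peak, leaving out any material near the void and in the valley between the peaks. Third, pool the second peak in its own tube, since it makes a useful one-copy control for signals arising within a single transporter. Fourth, bring both pools into the same measurement buffer and to the concentration the instrument needs. Fifth, record the fraction numbers with their maps, so that anyone can see where the assignments came from.

Finally, load the sample from the first peak and measure your distances.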